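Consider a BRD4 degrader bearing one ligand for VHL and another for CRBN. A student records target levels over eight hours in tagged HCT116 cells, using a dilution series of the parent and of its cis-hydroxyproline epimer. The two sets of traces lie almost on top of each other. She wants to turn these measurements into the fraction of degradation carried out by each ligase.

Start with what the cell sees. An applied dose c produces a free intracellular concentration a × c, where a depends on the molecule and can change over time. Let V and C describe the rates through VHL and CRBN. In a simple additive model:

λ(parent) = V(a_parent × c) + C(a_parent × c)

λ(epimer) = C(a_epimer × c)

Subtraction isolates V only if the C terms cancel. Stereochemistry can alter permeability or accumulation, however, and a larger a_epimer can raise C enough to replace a substantial V. Coincident traces therefore leave V undetermined.

To make the terms cancel, hold a fixed by using the parent throughout. Matched wild-type cells give V + C, VHL knockouts give C, and CRBN knockouts give V. This is the essential move. Preblocking with 20 µM VH298 or pomalidomide is an alternative once validated against single-ligase degraders.

To extract rates, describe the fraction remaining as an exponential approach to a floor: F(t) = 1 − Dmax × (1 − exp(−λt)). Fit every dose, discard those showing a hook effect, and find the plateau λmax. Additivity predicts:

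λmax(wild type) ≈ λmax(CRBN knockout) + λmax(VHL knockout)

If this holds, dividing the right-hand terms by their sum approximates the VHL and CRBN shares, respectively.

Two tests of the epimer follow. In VHL knockouts, V vanishes for both compounds, so any epimer advantage is independent of VHL. In a CRBN tracer assay, lysis removes the membrane barrier, so R = IC50(live)/IC50(lysed) falls as a rises. Equal lysed IC50 values with a lower epimer R thus suggest a_epimer exceeds a_parent. Measure R at times spanning the degradation window.

The model also requires zero degradation whenever both routes are closed. Verify this with the epimer in CRBN knockouts, the N-methyl glutarimide in VHL knockouts, and the doubly disabled compound throughout. Viability cannot supply F, because BRD4 inhibition also affects growth.

Nothing here dictates which isomer has the larger a, and experimental evidence is scant, so measure it. Check independent clones too, since clonal differences can masquerade as V.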